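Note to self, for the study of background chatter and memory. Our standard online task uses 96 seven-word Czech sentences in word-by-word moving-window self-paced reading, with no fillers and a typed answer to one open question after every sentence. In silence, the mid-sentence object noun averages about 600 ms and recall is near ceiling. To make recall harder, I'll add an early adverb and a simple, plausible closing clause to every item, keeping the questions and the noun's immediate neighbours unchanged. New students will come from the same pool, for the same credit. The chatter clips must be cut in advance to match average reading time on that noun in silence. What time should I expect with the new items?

Your 600 ms is roughly twice what a fluent reader needs to recognize a word and press a key. With an open question after every sentence and no fillers, much of the remainder is probably deliberate memorizing. That portion is a chosen pace, so it can shift even when the noun and its neighbours stay the same.

The tempting expectation is that harder recall will slow people down. At the noun, though, they are carrying only one extra adverb, worth perhaps a few tens of milliseconds. Its spillover should largely have faded, and the closing clause has not yet been read. The noun was already mid-sentence, so it loses no final wrap-up pause. Readers might study everything harder, but the questions are unchanged, and a simple, plausible clause may reduce recall without feeling difficult.

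The pressures toward speed look larger. Going from seven words to about twelve raises the session from 672 word presses to roughly 1,150. Self-paced readers generally accelerate with practice, and the average noun will now arrive after about 70% more presses. That alone might remove 30 to 60 ms.

At the old pace, each sentence would also take about seven seconds instead of four, adding nearly five minutes for the same credit. The moving window shows that length from the outset. Seven words invite word-for-word rehearsal, whereas twelve encourage reading for gist and reaching the question before the beginning fades. I would allow another 50 to 100 ms of speeding for that. Using the same pool gives no reason to expect a systematic difference between cohorts.

My forecast is about 500 ms, averaged over the session. I am moderately confident it will fall below 600, but could easily be off by 80 ms. Before cutting the clips, check that figure with about twenty students in silence on all 96 new items, because a shortened pilot would mostly capture the slow early trials and leave your clips too long.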